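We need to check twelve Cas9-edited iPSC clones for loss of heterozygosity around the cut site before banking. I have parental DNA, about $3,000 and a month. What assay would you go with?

I'd run a genome-wide SNP array, such as Illumina's Global Screening Array, on all twelve clones and the parent. It detects copy-neutral LOH extending toward the telomere and also screens for aneuploidy. Expect roughly $100 to $200 per sample and two to three weeks, but confirm the quote and minimum batch size.

Arrays miss small events, so I'd work in this order:

1. Submit the DNA now, requesting B allele frequencies and log R ratios, since default reports often omit LOH below several megabases.
2. Meanwhile, find heterozygous parental SNPs on both sides of the cut, ideally around 1, 10 and 100 kb away, and Sanger sequence them in the clones.
3. Amplify 5 to 10 kb across the cut, including a heterozygous SNP, and nanopore sequence it to confirm that both alleles are present.
4. Where only one allele appears, use ddPCR or copy number qPCR to distinguish a deletion from copy-neutral LOH.

If arrays are too expensive, do the local tests first and array only the best four to six clones. Look hardest at apparently homozygous edits, because one edited allele opposite a large deletion gives the same clean Sanger trace.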